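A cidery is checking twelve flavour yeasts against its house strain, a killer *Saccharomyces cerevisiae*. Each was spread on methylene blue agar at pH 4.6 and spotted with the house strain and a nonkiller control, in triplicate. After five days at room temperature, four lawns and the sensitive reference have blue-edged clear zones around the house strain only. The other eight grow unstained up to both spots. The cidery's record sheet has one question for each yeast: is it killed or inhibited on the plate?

The scoring rule follows from how the marks on a plate arise.

Toxin diffuses outward from the spot, so its concentration falls with distance. Wherever there is enough to stop division, the lawn fails to fill in and leaves a clear zone. Living cells reduce methylene blue to a colourless form, while dead cells stay blue. Clearing therefore reports inhibition, and blue staining reports death.

A cell that changes shape but keeps dividing produces neither mark. This causes trouble when the question is whether a yeast responds at all, because an apparently unaffected lawn can later form a white halo rich in elongated cells. Answering that question takes longer incubation, microscopy and comparison with a toxin-cured producer.

The cidery's sheet, however, asks only about killing or inhibition. A yeast that elongated while growing and surviving normally would still earn a "no". The usual readouts measure exactly what is wanted, so score the plates as they stand.

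1. Confirm that the house strain cleared the sensitive reference. It did, so the toxin was active under these conditions.
2. Confirm that the nonkiller spots have no zones. They have none, which argues against simple crowding as the cause.
3. Inspect every replicate for clearing and blue lawn cells. If a size is useful, calculate zone width = (zone diameter − spot diameter) / 2.
4. Enter "yes" where either sign appears consistently around the house strain alone, and repeat any pairing whose replicates disagree.
5. Enter "no" for the rest, noting the medium, pH, temperature and day of reading.

Four yeasts are thus sensitive. Label the other eight "no killing or inhibition detected; morphology not assessed". That completes the sheet, and no further incubation is needed.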